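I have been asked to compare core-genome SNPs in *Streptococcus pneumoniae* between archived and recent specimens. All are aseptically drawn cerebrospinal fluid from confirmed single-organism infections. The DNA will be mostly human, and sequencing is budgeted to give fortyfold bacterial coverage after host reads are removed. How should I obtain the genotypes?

Host DNA would worry most people, but the coverage budget already allows for it.

Across periods, I need to be sure that I am still looking at the same thing. A growing pig's skull opening comes to frame different cortex, so hidden labelling seems to have vanished. A reference can likewise take in different organisms, provided that close relatives are present. Thus *Candidatus* Tannerella abscondita in old calculus maps to *T. forsythia*, and its lack of prtH and forsylisin mimics later virulence gain.

My specimens, however, contain one well-characterised species in a normally sterile fluid. No relative is there to supply reads, and these are the conditions in which ordinary mapping works. I will remove human reads, map to a pneumococcal reference, apply standard depth and quality filters, and compare the SNPs.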